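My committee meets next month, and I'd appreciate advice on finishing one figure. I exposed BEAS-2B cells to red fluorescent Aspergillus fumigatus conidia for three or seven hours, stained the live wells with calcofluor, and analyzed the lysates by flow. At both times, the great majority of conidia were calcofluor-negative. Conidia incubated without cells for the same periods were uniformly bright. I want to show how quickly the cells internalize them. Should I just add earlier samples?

Repeat the time course with confocal z-stacks and a host membrane stain, scoring each conidium by location. Epithelial cells can leave conidia weakly stained without taking them in, possibly by arresting germination. Your bright controls never experienced that effect, so the negative fraction could be enormous even with almost no uptake.

Use the red fluorescence to find the conidia, keep serum unchanged, and sample at one, three, and seven hours. Fix, then stain with a spectrally distinct wheat germ agglutinin conjugate at 5 µg/mL for 30 minutes. Scan the entire cell thickness and call a conidium internal only if the boundary surrounds it in orthogonal views.

Classify 100–200 cell-associated conidia in each of three wells, and do three independent experiments. Your figure should show 100 × internal / (internal + surface-bound). Include macrophages, which should reach roughly 70% or more in an hour.

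The size of the error may vary with cell line, isolate, and gating, so run your flow assay alongside. Keep it only if it resolves two populations, external conidia stain brightly, and it matches the images throughout.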